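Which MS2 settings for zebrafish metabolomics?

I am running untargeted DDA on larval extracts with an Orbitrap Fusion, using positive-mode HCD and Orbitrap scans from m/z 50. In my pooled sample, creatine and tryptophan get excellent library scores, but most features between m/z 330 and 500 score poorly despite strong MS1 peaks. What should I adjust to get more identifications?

Try a first mass of 85. Fusion HCD scans can lose sensitivity above roughly five times their starting m/z. Your 50 would be fine on a Q Exactive, but here it may be suppressing fragments past 250, which your bigger compounds need for matching. With 85, you get to about 425. If you need smaller fragments, add a run from 50 for precursors under 250.

Not every lab sees this, so inject riboflavin at both settings with the same collision energy and ion filling. Check whether its surviving precursor and heaviest fragments gain absolute intensity.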